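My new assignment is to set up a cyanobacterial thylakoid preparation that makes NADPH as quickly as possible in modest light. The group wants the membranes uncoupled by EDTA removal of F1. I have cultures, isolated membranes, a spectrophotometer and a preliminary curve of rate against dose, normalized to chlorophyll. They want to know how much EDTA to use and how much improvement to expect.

A quick answer would mistake the curve's plateau for complete uncoupling and promise only about a third more NADPH. EDTA pulls off phycobilisomes along with F1, so light capture falls as backpressure eases. Chlorophyll normalization misses this because those antennae contain none. Putting them back should bring the rate to roughly double the unstripped value.

First I need antennae. Working in 0.8 M potassium phosphate, pH 7.0, at 20 °C, I'll treat lysate with 2% Triton X-100 for 30 minutes, clarify, and run a 0.25–2 M sucrose step gradient (150,000 × g, 16 hours). I want the blue band between 0.75 and 1.0 M. In mg/mL, its phycocyanin is (A615 − 0.474 × A652)/5.34 and its allophycocyanin is (A652 − 0.208 × A615)/5.09.

Next I'll suspend membranes at 20 µg chlorophyll/mL in 10 mM sodium phosphate, pH 7.5, with 5% sucrose, 5% betaine and 5 mM ascorbate. They get 10 mM EDTA for an hour at 4 °C, then six 30-second sonications on ice at 50% duty. Two washes follow (150,000 × g, one hour), with 10 mM MgCl₂ replacing EDTA thereafter.

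Rebinding matters most, and my unstripped controls need it too. Per milliliter, I'll combine 5 µg chlorophyll with phycobilisomes carrying about 18 µg phycocyanin and 9 µg allophycocyanin, wait 20 minutes in darkness at room temperature, and pellet. I'll raise that addition until rates level out.

I'll follow A340 against a dark control at 30 °C, using 5 µg chlorophyll/mL, 2 mM NADP⁺, 1 µM ferredoxin-NADP⁺ reductase and 10 µM ferredoxin, since 20 µM inhibits.

Reconstituted controls with 2 mM ADP, with and without 5 µM FCCP, set my benchmarks. Falling short of FCCP suggests leftover F1 or damage, and I'll immunoblot for both F1 and phycobiliproteins. The evidence covers just one strain and light level, so I'll also reconstitute after gentler EDTA treatments and choose one that approaches the FCCP rate.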